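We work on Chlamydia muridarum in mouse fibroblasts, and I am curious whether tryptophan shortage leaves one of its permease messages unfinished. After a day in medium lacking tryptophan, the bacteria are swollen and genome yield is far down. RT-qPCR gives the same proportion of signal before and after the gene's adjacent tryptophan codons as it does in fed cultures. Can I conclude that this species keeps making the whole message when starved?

Not yet. In C. trachomatis L2, medium withdrawal can cause persistence without the downstream transcript loss, or polarity, that harsher treatments produce in ytgCR. Swollen cells and low yields therefore cannot validate your negative. The evidence comes from one L2 gene, so establish the conditions in your species.

1. Compare complete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin, which blocks tryptophanyl-tRNA charging. Start at 120 µM and pilot the timing. Interferon-gamma may not deplete tryptophan in mouse cells.
2. Require a positive control for polarity itself. Look for ytgD:ytgA to fall below its fed value. Run L2 in HeLa cells alongside, treated from 8 to 28 hours after infection, as a reference.
3. Calculate the permease ratio as 2^(Ct5′ − Ct3′), using primers with 95–105% efficiency. Include similarly spaced amplicons in a gene without tryptophan codons.

If the C. muridarum control falls and the permease holds steady, report no detectable polarity under that treatment. If only L2 responds, your question remains open.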